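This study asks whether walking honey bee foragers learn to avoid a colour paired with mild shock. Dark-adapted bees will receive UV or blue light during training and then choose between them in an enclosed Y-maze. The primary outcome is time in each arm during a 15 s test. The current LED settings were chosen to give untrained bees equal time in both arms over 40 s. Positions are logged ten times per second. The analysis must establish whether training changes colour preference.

The lights were balanced over 40 s, but the test lasts 15 s, and one of them is UV. Bees tend to stay in UV once they enter. Since time is roughly entry fraction multiplied by mean stay, equalising it tends to dim UV until only about a third of bees go there first. Blue leads early and UV catches up later. A shortened test should therefore favour blue, which could pass for learned UV avoidance.

We will recalibrate on time spent over exactly 15 s before training begins.

1. Each colour will be shown alone, and we will record the proportion of entering bees that leave. A difference will warn that entry and time may balance at different settings.
2. Untrained bees will see the pair at five intensity ratios, with sides alternated. We will fit (tUV − tB)/(tUV + tB), where t is seconds in each arm, against log ratio. Its zero will define the working setting. The proportion entering UV first will be fitted separately to locate 0.5.
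3. A fresh group will validate the setting. The 95% confidence interval of its time index must lie within ±0.15.
4. We will report that group's first entries and second-by-second occupancy of each arm. Curves that part and later cross will be read as cancelling biases, even if the index passes.
5. If entry and time disagree, we will stop adjusting, because improving one will probably worsen the other. Learning will be estimated as the difference from controls, and first entries and time courses will also be compared with their measured control values.
6. Controls will receive the same number and duration of light presentations without shock, because exposure alone can lower preference for a colour.

Longer retention in UV is a plausible but unproven explanation. Steps 1 and 4 will show whether the expected pattern occurs in our maze.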